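A small alteration can do more harm than a sweeping one, because what remains may get in the way.

Researchers trimming an RNA to its core can find that medium-length fragments misfold while a shorter one folds properly. Strands left over from severed helices probably pair with the wrong partners until they too are removed.

Proteins can behave similarly. Cutting partway into a region may abolish activity, yet deleting all of it restores some, possibly because the stump misfolds or inhibits the rest. In both cases, stopping early makes dispensable material look essential.

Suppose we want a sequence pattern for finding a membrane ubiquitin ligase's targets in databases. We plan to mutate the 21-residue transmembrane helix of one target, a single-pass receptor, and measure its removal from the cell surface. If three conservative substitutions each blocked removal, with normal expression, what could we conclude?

These too are partial changes, whose failures may reflect obstruction. Like the stump, a slightly altered helix can interfere even when its native sequence is unnecessary, so the search might chase an imaginary motif.

We could conclude only that those substitutions are incompatible with removal. Claiming a requirement takes a complete change, and since the receptor needs its anchor, that means replacement. Substitute 21 valines, keeping the boundary anchors, flanking regions and cytoplasmic lysines, and confirm comparable surface expression. If the ligase still removes this receptor, leave the replaced side chains out of the search pattern.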